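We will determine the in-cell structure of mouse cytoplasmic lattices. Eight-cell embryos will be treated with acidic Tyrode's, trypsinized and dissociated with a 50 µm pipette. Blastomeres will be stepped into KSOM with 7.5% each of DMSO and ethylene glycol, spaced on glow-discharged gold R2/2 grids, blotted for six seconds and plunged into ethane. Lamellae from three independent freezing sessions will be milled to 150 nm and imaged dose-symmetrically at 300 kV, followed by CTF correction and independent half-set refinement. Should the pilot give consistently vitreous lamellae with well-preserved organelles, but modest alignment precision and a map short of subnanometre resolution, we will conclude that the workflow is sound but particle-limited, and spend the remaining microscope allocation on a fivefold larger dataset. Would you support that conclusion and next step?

The signal in the final map begins as a small difference in electron scattering between lattice protein and the surrounding cytoplasm, so anything that damages the lattice or narrows that difference matters. Acidic Tyrode's and trypsin act mainly on the zona and cell surface, and are unlikely to digest lattices inside intact blastomeres. Milling damages both lamella faces and truncates some filaments, but 150 nm should leave a usable interior.

The cryoprotectants are harder to dismiss. DMSO and ethylene glycol cross membranes, so blotting removes external liquid while leaving up to 15% cryoprotectant around the lattices. This helps vitrification, but also brings the solvent's scattering closer to that of protein. Membranes and organelles could look excellent while individual lattice segments have too little contrast to align accurately. Osmotic and solvent effects might also increase filament variability. Consistently vitreous lamellae therefore show that freezing worked, without showing that the preparation supports subnanometre averaging.

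Too few particles remains a plausible explanation, since more data would reduce noise and improve the reference. However, each new particle would be just as faint as the existing ones. If weak contrast limits tilt-series or particle alignment, fivefold more data could yield only a slightly better version of the same blurred map. Independent half-sets guard against overfitting but do not distinguish these explanations, and modest alignment precision fits either.

The conclusion is therefore premature, with a real risk of spending the allocation on a preparation that limits resolution. That judgement is fairly secure, although cryoprotectant is only a plausible cause. Two checks should come first. Refine increasing subsets of the pilot particles separately to see whether the trend in resolution projects to the target at fivefold more data. Also compare a small batch frozen with reduced or no cryoprotectant, assessing ice quality and alignment at matched thickness, dose and particle count. The remaining time should then go to the best-aligning preparation that still vitrifies, provided its trend supports scaling up.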